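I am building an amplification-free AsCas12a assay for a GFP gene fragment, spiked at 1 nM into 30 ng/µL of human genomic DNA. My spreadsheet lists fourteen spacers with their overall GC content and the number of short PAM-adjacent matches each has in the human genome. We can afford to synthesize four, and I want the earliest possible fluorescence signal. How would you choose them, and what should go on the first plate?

Rank your candidates by seed composition before using either column. Cas12a is delayed at decoys, which carry both a PAM and a matching seed. Time lost depends on the stay at each decoy as well as their number, so guides with equal counts can be slowed by severalfold different amounts. In AT-rich human DNA, minimizing the count also favors GC-rich seeds, which may be more inhibited.

1. Write out the eight spacer bases next to the PAM as they read in the guide RNA. Calculate the purine fraction, (A + G)/8, the GC fraction, (G + C)/8, and the uracil fraction, U/8. Overall GC content hides these.
2. Put seeds with roughly five or more purines at the top, and among them prefer low GC. These tend to be slowed least.
3. Drop pyrimidine-rich seeds, particularly uracil-rich ones, which tend to be slowed most. Low GC should come mainly from adenine.
4. Now consult your match counts, watching especially for abundant repeats, and order the best four.
5. Run each guide in triplicate at 1 nM target, with and without 30 ng/µL of human DNA. Include no-target controls for both conditions.
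6. Subtract those controls and find the time at which each curve reaches half its plateau.
7. Calculate r = (half-time with background) / (half-time without background). A value near one marks a robust guide.
8. Since you want speed, choose the shortest half-time with human DNA present. The leader in buffer can be overtaken.

GC-rich partial hybrids may linger at decoys, purine-rich RNA may invade the target faster, and uracil may add wobble pairing, but these explanations are unproven. The ranking itself comes from a small guide set in random DNA, has exceptions, and is untested in compositionally biased genomes. Use it to shortlist, without predicting rates, and let the plate decide.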